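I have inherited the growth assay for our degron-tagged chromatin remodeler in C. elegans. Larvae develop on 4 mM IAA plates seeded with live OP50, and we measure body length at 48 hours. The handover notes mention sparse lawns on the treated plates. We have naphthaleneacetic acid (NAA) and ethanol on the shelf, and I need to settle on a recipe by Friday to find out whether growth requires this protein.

The obvious move is to dissolve that NAA in ethanol, but I shouldn't expect the lawn to recover. At 4 mM, both free acids support poorer lawns than the potassium salt, K-NAA, dissolved in water, so short worms might still be underfed. The evidence is only qualitative, and the acid form, ethanol or both could be responsible. I'll order K-NAA and compare identically seeded plates. Then I'll pilot body length on both K-NAA and IAA, with solvent controls and untagged worms, because their phenotypes can differ and neither is consistently better.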